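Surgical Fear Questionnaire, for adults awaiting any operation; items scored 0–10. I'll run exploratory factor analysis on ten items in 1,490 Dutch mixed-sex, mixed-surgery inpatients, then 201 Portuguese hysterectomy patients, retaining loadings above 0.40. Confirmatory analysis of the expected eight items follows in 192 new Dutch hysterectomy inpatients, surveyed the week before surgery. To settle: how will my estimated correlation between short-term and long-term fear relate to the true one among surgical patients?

Let's draw two circles, short-term and long-term fear, with four items under each, and ask what could distort the arrow between them.

First, we confirm the model only in women having hysterectomies, so could the structure be peculiar to them? That would be a serious worry if we had also discovered it there. But we start with 1,490 patients of both sexes having varied operations, and the Portuguese sample then tests another language. A hysterectomy-specific structure is unlikely to survive that sequence. A single operation could narrow the range of fear and lower the correlation, but people facing the same operation still differ greatly in fearfulness. We would need markedly smaller variances for much attenuation, and we can check those against the mixed sample.

Second, our 0.40 rule can retain items with small secondary loadings. When the confirmatory model fixes these at zero, their shared variance moves into the factor correlation. Several cross-loadings around 0.3 would matter, but with reasonably clean items we would expect inflation of roughly a few hundredths to a tenth. An oblique exploratory solution in the large sample will show which case we have.

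So we should expect the confirmatory correlation to be reasonably close to the true one, perhaps slightly high. If it is around 0.6, then 192 patients give a rough 95% margin of ±0.1, probably as large as either bias. We should report the latent correlation, since measurement error lowers correlations between summed scores, alongside the mixed-surgery estimate, which best represents surgical inpatients generally.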